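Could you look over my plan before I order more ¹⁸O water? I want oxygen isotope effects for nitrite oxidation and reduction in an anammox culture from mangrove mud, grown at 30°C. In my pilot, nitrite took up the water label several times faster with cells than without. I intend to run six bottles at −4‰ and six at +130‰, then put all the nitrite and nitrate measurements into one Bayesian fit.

Keep twelve bottles, but use three each at −4, +25, +60 and +130‰, with every cell batch represented throughout. Your pilot indicates fast biological oxygen exchange. Whatever your model gets wrong about it grows with enrichment and can end up in the isotope effects. A single fit to two extremes would mix that error into your answer.

Write the exchange contribution to your mass balance as k(δwater + εeq − δnitrite), holding εeq near 12‰ and adding a fitted biological rate to your cell-free rate to get k. Fresh nitrate is approximately ⅔δnitrite + ⅓δwater − E, with E equal to two thirds of the oxidation effect plus one third of the water incorporation effect.

The essential step is to give each bottle its own fit, then look for slopes against δwater, including in E. Combine bottles only if there are none. If slopes appear, try several fixed values of k across all bottles, and publish surviving drift as model uncertainty. Your unlabelled estimates are reasonable for field use, although their accuracy is unproven. Finally, let your priors span zero and check that the data actually move them.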